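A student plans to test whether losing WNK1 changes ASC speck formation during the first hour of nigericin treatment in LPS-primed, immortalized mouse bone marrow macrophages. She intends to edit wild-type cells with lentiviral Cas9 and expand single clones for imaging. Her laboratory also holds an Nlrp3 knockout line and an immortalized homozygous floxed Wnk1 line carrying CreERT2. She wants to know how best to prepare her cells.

Her readout needs working NLRP3 and ASC, yet it lasts only an hour.

1. Will her cloning plan provide the cells?

It will not. With the NLRP3 inflammasome intact, these macrophages give wild-type and heterozygous clones but no Wnk1 nulls. Death by pyroptosis is the probable explanation, though it is unproven.

2. Would editing the Nlrp3 knockout solve her problem?

It would produce stable Wnk1 nulls, at about one clone in five, as would a parent without ASC or caspase-1. However, nigericin triggers specks through NLRP3, so her Nlrp3 knockout would lack the very response she wants to image.

3. What should she do instead?

A brief assay lets her delete the gene just beforehand, with no cloning. Long-term growth afterward is not established, so each experiment needs a fresh batch. She should give the floxed CreERT2 cells 4-hydroxytamoxifen for 48 hours, alongside vehicle controls. The dose of 0.02 mg/mL works in differentiated primary cells. For her immortalized line, she should check depletion by immunoblot, adjust the dose if necessary, and then image promptly.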